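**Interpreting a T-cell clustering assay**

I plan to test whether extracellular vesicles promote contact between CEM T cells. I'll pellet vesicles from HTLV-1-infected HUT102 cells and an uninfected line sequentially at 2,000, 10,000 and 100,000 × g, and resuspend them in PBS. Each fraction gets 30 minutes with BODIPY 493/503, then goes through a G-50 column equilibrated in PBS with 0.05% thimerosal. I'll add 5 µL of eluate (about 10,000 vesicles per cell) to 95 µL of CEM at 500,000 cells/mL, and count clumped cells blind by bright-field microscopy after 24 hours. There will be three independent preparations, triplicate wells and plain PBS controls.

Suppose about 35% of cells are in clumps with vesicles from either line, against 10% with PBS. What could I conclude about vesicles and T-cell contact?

I first want to know what reaches the cells besides vesicles. A G-50 column removes free dye by transferring large material into whatever buffer the column contains. That method suits proteins and other samples headed for biochemical analysis, where a preservative is often harmless because nothing downstream has to stay alive. My eluate goes onto living T cells, and it will carry essentially the full 0.05% thimerosal.

Diluting 5 µL into 100 µL leaves 0.0025%, or 25 µg/mL. At about 405 g/mol, that is roughly 60 µM of a thiol-reactive organomercurial. Low micromolar concentrations can kill cultured lymphoid cells within a day. Serum will bind some, but I can't expect it to make this dose harmless. My plain PBS controls contain none.

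Could the resulting death look like clustering? Dying cells release sticky DNA and aggregate with debris, and a bright-field clump count won't reliably distinguish that from active adhesion. Only an extra quarter of the cells need to be caught up to take 10% to 35%, and I expect most to be injured or dead. Similar results from both lines could reflect a general property of vesicles, but they also fit the same preservative dose in every eluate.

I therefore couldn't conclude that vesicles promote T-cell contact, or that infection makes no difference. The likeliest reading is thimerosal toxicity with aggregation of damaged cells. I would repeat the experiment using fresh columns in sterile, preservative-free PBS, with a vesicle-free dye sample passed through an identical column as the control. I would measure viability at 24 hours and score clusters of live cells. Adding the original column buffer alone at 5% would show whether it reproduces the clumping. Only excess clustering of viable cells over the matched mock eluate would support a vesicle effect.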